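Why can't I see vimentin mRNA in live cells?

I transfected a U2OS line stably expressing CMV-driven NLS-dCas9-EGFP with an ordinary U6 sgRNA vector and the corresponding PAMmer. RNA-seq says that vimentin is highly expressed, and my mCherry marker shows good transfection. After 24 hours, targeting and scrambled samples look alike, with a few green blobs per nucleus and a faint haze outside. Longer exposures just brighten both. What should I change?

Replace the vector with one carrying six copies of your entire guide cassette, each with its own U6 promoter and terminator. Those blobs are probably nucleoli holding unloaded dCas9, and the haze is probably surplus protein leaking out. One cassette can supply too little guide for a CMV line however common the target is, and exposure cannot fix that.

Keep your spacer and mCherry. Repeats are difficult to synthesize, so join them by Gibson assembly through distinct linkers, use a recombination-deficient host and check that none has dropped out.

Your current line can work, but Tet-On dCas9 gives cleaner images. Try about 1 µg/mL doxycycline 12 hours ahead of transfection, then tune it so that only nuclei show without guide. Continue adding PAMmer, as guide alone gives partial relocation.

The next day, measure (cytoplasmic mean − background)/(nuclear mean − background) in about 100 mCherry-positive cells per sample, against a six-copy scrambled control, and verify the pattern by smFISH. The evidence covers few transcripts, so run one-copy and three-copy versions to see what vimentin needs.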